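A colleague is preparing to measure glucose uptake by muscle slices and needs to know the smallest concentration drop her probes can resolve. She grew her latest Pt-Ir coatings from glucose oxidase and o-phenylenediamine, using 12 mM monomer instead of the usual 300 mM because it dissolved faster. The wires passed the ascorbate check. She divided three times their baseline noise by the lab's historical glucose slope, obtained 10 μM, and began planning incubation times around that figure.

She should measure this batch's glucose slope before setting any incubation times. The historical slope belongs to films grown in concentrated monomer. Lowering the concentration that far can leave much less active enzyme in the coating, even though enzyme makes up a larger share of the bath. Passing the ascorbate check says nothing about this, as the polymer still forms a tight barrier. A sensitivity loss of tens of times would turn her 10 μM into hundreds at the same noise.

She should calibrate several of the new wires beside fresh ones made with 300 mM monomer. That comparison matters because the effect is not consistent across labs. For each wire, the resolvable drop is about three times the noise standard deviation divided by the local slope at her medium's glucose concentration. She should also compare ascorbate and glucose currents at the levels in that medium.

If the new wires are weak, she should remake them at 300 mM. Extra enzyme is unlikely to be needed, since 1 mg/mL generally suffices there.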